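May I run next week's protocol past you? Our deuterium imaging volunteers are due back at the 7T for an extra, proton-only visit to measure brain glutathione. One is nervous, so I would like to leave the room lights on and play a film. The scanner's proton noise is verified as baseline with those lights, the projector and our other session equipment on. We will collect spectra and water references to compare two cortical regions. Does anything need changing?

Your setup can stay as it is. Lighting can add receive noise when you image deuterium at 7T, and for those visits you should switch it off at the main breaker once that is confirmed safe. This visit uses only protons, and their noise is already at baseline under the very conditions you intend to use, so darkness would gain you nothing.

Close the RF door, shim each voxel, and collect your spectra and water references as usual. Leave the lights on and let your volunteer watch the film.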